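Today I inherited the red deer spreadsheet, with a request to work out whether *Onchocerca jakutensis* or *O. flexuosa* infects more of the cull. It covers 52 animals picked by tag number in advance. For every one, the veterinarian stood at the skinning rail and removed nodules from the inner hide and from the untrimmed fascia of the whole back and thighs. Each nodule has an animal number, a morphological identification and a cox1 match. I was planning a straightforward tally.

Could skinning have skewed my tally? It would if we had only hides, since they carry off the *O. jakutensis* nodules and leave most *O. flexuosa* on the carcass. But the veterinarian searched the back fascia as well as the hide on every deer, so both species were sought where they lie.

I will go ahead as planned. I will score each animal as having one species, the other, both or neither, and calculate each prevalence out of 52 with a binomial interval. Because the observations are paired, I will compare the species with an exact McNemar test.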